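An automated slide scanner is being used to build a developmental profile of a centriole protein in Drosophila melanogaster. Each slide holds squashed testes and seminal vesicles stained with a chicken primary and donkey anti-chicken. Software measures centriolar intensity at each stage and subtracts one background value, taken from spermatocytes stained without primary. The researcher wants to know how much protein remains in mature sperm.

Mature fly sperm bind most goat and donkey IgG secondaries near the centriole without any primary, whereas spermatocytes and early spermatids can remain unlabeled.

**Question 1. What does this do to the profile?**

The subtraction misses background peculiar to the final stage. A protein that is actually lost could seem to persist or return, however many cells are scanned.

**Question 2. Which change helps most?**

Stain all stages without whole mammalian IgG, which includes donkey anti-chicken. Use fluorescent anti-IgY VHH, if available, or put the dye on the chicken primary itself and accept a weaker signal. The IgY and alpaca VHH conjugates tried so far leave the region dark.

**Question 3. How is the new stain validated?**

Give each stage its own control, above all mature sperm. Use the VHH by itself, or nonimmune IgY with equal dye load and concentration, and hold incubation and scanner settings constant. The nuclear base must be empty before intensities are compared. This check matters because the evidence is sparse and qualitative, and success with labeled primaries is inferred.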